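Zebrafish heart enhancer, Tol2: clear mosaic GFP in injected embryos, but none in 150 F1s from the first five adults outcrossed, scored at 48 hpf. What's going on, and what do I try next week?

Most likely you haven't found a transmitting founder yet. Five adults is few, and 30 embryos each can easily miss a germline that transmits at a few percent. Next week, outcross another 20 to 30 adults and score at least 100 embryos each, keeping the fish separate until you have results.

Also PCR for GFP in pools of about ten embryos from each clutch, including repeat crosses of the first five, with positive and wild-type controls.

- If only some clutches are positive, concentrate on those parents, since transmission is the bottleneck.
- If 20 or so adults all give negative PCRs, suspect poor integration, often from degraded transposase mRNA. Unintegrated plasmid still gives good mosaic GFP. Reinject at the one-cell stage with about 25 pg each of plasmid and fresh mRNA, and confirm activity with an excision PCR.
- If embryos are PCR positive but dark, expression may be weak, differently timed or silenced by the insertion site. Examine anaesthetised embryos on a compound scope from 24 hpf to 5 dpf, and try anti-GFP staining.

If three or more independent insertions stay dark, the mosaic signal may have reflected high plasmid copy number or promoter background. Compare with injected empty vector, then try a larger fragment or the native promoter. Include a lens marker in any rebuild so you can spot carriers regardless of enhancer activity.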